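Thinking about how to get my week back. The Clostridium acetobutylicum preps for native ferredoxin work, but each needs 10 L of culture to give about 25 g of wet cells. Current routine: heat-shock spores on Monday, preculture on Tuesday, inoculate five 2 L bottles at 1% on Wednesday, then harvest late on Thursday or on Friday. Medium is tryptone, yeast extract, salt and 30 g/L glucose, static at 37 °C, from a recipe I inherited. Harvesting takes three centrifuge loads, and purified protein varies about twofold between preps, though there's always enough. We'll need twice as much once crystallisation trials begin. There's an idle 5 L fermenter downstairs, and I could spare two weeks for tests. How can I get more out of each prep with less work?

I'd move to the fermenter with pH control, add iron, and freeze cells for several preps. Your unbuffered medium probably acidifies before the glucose runs out, and tryptone and yeast extract may supply too little iron. One controlled 4 L run could plausibly give the 50 g you need in one or two centrifuge loads.

- In week one, check pH and residual glucose in your usual culture. A pH below about 4.5 with sugar remaining supports acid limitation, but iron could be short too, which limits biomass and favours flavodoxin over ferredoxin. Compare growth rate and final OD in small bottles with and without 20 mg/L ferrous sulfate heptahydrate. Use one preculture and buffer both with MES as below, so acid doesn't mask a response.
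- In week two, run the fermenter with 50 g/L glucose, adding the iron, 1 g/L potassium phosphate and 0.2 g/L magnesium sulfate. Sparge with nitrogen, inoculate with 5% actively growing culture, and hold at 37 °C, 150 rpm and pH 6 using KOH. Keep antifoam handy and vent the hydrogen safely.
- Follow OD and harvest as growth starts slowing, since inconsistent harvest age may explain your twofold variation. Use that curve to time future runs for a morning harvest.

Store 25 g portions airtight at -80 °C. Purify one anaerobically and compare yield per gram and A390/A280 with previous preps before stockpiling.

If the fermenter proves troublesome, use bottles with iron and 100 mM MES at pH 6.5. Freezing cells still frees you from growing before every prep.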